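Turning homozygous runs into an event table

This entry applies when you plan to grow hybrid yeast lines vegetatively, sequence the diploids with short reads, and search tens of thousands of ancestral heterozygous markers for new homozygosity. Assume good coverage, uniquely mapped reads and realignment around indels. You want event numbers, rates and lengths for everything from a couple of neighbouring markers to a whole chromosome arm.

A table that accepts every run will present doubtful calls as established conversions and carry them into the rates and lengths. In S288c/YJM789, some calls in tracts of fewer than ten SNPs fail to reappear in spores from the same line, with two- and three-SNP tracts the main concern. Tracts of ten or more pass that test.

Why read quality does not settle it: The mismatches occur even near 70x with careful alignment. If they stem from wrong genotypes in the diploid, rereading the same variant file will only return the same mistakes. Confirmation takes an independent genotype.

What to do:

1. Annotate every tract with its number of SNPs.

2. Set aside those with fewer than ten. This is one serviceable filter among those you might choose. Ignore physical span, since a marker-rich tract shorter than 100 bp can qualify.

3. Work out counts, rates and lengths at minima of both two and ten SNPs.

4. Where that alters a conclusion, select about ten short tracts and a few longer ones. Sequence the four spores of a tetrad from each line concerned, expecting 4:0 segregation for true loss of heterozygosity. Alternatively, use Sanger sequencing to show that the ancestor is heterozygous and the descendant homozygous.

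5. Return confirmed short tracts to the count. Where only some SNPs disagree, keep the tract as a candidate, since part of it may be real.

6. Validate a larger sample before reducing the minimum. A different strain, species, caller or platform may call for another value, so begin at ten and calibrate with the checks in step 4.

What to report: Give the SNP minimum next to each rate, because real events below it are excluded too. Build the event table from tracts of ten or more SNPs plus any confirmed shorter ones, and move the rest to a separate list.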